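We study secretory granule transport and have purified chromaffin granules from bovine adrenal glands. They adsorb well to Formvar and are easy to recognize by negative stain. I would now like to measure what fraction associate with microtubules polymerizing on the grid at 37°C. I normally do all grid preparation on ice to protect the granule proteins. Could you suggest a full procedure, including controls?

Your most important change is to finish blocking at 37°C. With an entirely cold preparation, the film can remain adhesive during polymerization, and stranded microtubules will touch granules by coincidence. Warming may expose additional sites, which buffer alone cannot coat.

1. Let the granules adsorb for 10–15 minutes on ice.
2. Prepare 10% normal goat serum in 20 mM Tris-buffered saline, pH 7.5, with protease inhibitor cocktail at 1:100. Block with it for 10 minutes on ice.
3. Follow with 3 minutes on ice in 5% bovine serum albumin in the same saline.
4. Wash with cold tubulin buffer (80 mM PIPES, pH 6.9, 2 mM MgCl₂, 0.5 mM EGTA).
5. Block for 15 minutes at 37°C on fresh serum with inhibitors, then wash briefly.
6. Place the grid on cold tubulin rich in microtubule-associated proteins (2 mg/mL, with 1 mM GTP and 5% glycerol). Incubate in a humid chamber at 37°C for roughly 5 minutes.
7. Fix for 5 minutes in room-temperature 1% glutaraldehyde, wash, and negatively stain.

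Step 5 has mainly qualitative support from postsynaptic density work, so validate it first. Omit granules and compare microtubules per random field after no block, the cold blocks, and all blocks. You need filaments on the first to confirm polymerization and hardly any on the last. If many persist, increase the warm blocking time and repeat.

Some background will survive, so compare the fraction of granules contacted with that of similarly sized latex beads blocked the same way. Examine granules with GTP alone for damage. Examine tubulin alone for mesh-like particles, and set your counting cutoff from their sizes, since the 200 nm starting value used for densities could exclude real granules.

Contact above the bead level is evidence of association, but leaves open whether microtubules were captured or nucleated.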